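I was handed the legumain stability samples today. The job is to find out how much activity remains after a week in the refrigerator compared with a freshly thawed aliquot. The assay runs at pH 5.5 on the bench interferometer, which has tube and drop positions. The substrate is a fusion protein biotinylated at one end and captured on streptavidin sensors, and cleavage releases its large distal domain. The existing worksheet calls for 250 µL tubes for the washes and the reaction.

My first question is whether anything besides cleavage could take substrate off the tip. At pH 5.5 that would happen with a His tag on Ni-NTA, because acid loosens the tag and protein leaches into a tube. In that case I would move the last wash and the reaction into 4 µL drops to get a level baseline. But this substrate is held by biotin and streptavidin, which stay tightly bound at this pH. I have no reason to change vessels, so I will follow the worksheet.

I will baseline in reaction buffer, load equal amounts, wash in a tube and transfer to a tube of enzyme in matching buffer. For each sample I will take the initial negative slope and subtract the buffer blank rate. Remaining activity is then the stored sample's rate divided by the fresh sample's rate, provided both lie in the range proportional to enzyme concentration. Since streptavidin is itself a protein, I will also expose an unloaded sensor to legumain to check that the coating is not being cut.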